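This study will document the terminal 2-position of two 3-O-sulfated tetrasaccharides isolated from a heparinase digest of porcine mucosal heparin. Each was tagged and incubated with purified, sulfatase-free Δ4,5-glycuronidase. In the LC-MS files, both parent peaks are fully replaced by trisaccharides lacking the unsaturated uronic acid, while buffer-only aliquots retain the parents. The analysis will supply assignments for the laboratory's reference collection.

Glycuronidase results become ambiguous when a 3-O-sulfated tetrasaccharide survives treatment, because survival is common with or without a terminal 2-O-sulfate. Both compounds here were cleaved, which a 2-O-sulfate would have prevented. We will therefore apply the ordinary interpretation and assign a free terminal 2-OH to each. The record will list parent and product masses, retention times, and the corresponding buffer controls. No further enzyme treatment is planned for this question, and the assignments will make no claim about sulfate positions elsewhere in either molecule.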